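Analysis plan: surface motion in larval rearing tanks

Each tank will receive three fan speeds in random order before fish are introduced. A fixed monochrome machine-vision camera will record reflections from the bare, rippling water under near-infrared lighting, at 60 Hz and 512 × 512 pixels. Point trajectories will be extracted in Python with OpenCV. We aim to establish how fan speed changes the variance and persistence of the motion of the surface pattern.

Tracking will use `calcOpticalFlowPyrLK` with `winSize=(129,129)` and `maxLevel=0`, which gives one pyramid level. Small windows with several levels can jump falsely, probably between similar ripples, adding variance and reducing persistence. Pooling many ripples and searching nearby guards against this.

Each step will be tracked back and retained if it returns within 8 pixels, since a quarter-pixel criterion could eliminate most trajectories. Minimum-eigenvalue corners, seeded on many frames, will be followed for 32 frames on either side. Velocities will be successive position differences, centred on the recording's mean across all trajectories.

Because the parameters derive from limited qualitative tuning, we will first inspect overlays, isolated spikes and retention using 31-, 65- and 129-pixel windows. A narrower window will be adopted only if jumps are no more frequent, and another level only if true displacement exceeds the tracker's reach.

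Tanks will be the replicates, as overlapping windows are dependent. Outcomes will be described as coarse image motion, with variance probably underestimated through the loss of failed tracks.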